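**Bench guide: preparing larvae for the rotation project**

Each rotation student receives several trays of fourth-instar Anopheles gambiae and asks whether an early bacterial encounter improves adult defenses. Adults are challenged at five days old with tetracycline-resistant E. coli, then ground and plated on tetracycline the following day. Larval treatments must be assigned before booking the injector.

1. Inject the main group with living, tetracycline-sensitive E. coli, about 34,000 colony-forming units each. This should lower adult burdens by some 60–80%.
2. Do not substitute heat-killed cells to prevent carryover, because you will probably lose the protection. The antibiotic already keeps larval bacteria off your plates.
3. Inject a second group with 1 µm carboxylate-modified microspheres. They never degrade, so they test the still unconfirmed idea that stimulation must continue through metamorphosis.
4. Add untreated, sterile LB and heat-killed controls to distinguish lasting stimulation from wounding or brief exposure.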